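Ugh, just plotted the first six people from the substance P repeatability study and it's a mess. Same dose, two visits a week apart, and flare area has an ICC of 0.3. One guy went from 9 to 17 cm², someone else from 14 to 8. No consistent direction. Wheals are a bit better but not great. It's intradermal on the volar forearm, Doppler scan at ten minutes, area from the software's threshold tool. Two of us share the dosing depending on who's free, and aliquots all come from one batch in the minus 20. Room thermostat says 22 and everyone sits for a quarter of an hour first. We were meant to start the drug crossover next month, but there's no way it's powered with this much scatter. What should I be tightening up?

Injection technique is my first suspect, so check whether the big swings coincide with a change of operator.

1. Use one injector, a 30 gauge needle and fixed volume, depth and speed. Repeat leaking or missing blebs elsewhere.

2. Match sites by distance from the elbow crease, since flare varies along the forearm.

3. Reanalyse with one baseline-derived threshold rule, and fix the scanner height.

4. Use single-thaw aliquots in low-binding tubes, ideally at minus 80, because substance P adsorbs and oxidises.

Then retest with duplicate sites, adding a five minute scan and skin temperature. An ICC from six people is very imprecise, so power the crossover on within-person SD. If that stays high, use a predose challenge at each visit, or compare arms on the same day if the drug acts locally.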